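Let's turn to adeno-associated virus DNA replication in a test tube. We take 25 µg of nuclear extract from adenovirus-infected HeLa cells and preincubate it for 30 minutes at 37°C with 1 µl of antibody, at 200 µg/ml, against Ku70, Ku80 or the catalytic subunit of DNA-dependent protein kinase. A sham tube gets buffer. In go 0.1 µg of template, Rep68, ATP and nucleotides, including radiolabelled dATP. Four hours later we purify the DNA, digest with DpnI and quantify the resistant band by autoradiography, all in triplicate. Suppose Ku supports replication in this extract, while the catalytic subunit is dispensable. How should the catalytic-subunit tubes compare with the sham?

Let's put the amounts side by side. We add 0.2 µg of antibody, about 1.3 pmol of IgG. Our 25 µg of extract holds very roughly 0.3 to 2 pmol of Ku, and probably a similar or smaller amount of catalytic subunit. The template, if around 5 kb, is about 0.03 pmol. So antibody and target are comparable, and at tens of nanomolar, 30 minutes allows substantial binding. Neutralisation may be incomplete, but that cannot change the outcome for a dispensable protein.

Could antibody inhibit non-specifically, given that our sham gets only buffer? It adds less than 1% to the protein already present, and ordinary IgG has no particular affinity for DNA or polymerases. Any azide preservative would be diluted to roughly a millimolar or less, and replication here runs on supplied ATP without needing respiration. Neither is likely to cause an appreciable drop.

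Could antibody against the catalytic subunit take Ku out of action indirectly? The two associate mainly on DNA ends, and we preincubate before adding template, with no beads to remove complexes. We would need to trap most of the Ku or block most template ends, which would require an unusual antibody.

We should therefore expect the catalytic-subunit tubes to give a DpnI-resistant band about as strong as the sham, near 100% within replicate scatter, while effective Ku antibodies reduce it. That unchanged band would also argue against a general antibody effect in the Ku tubes, although by itself it would not prove dispensability unless we knew the antibody blocked its target.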